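Forty-eight phage plaques, picked after three rounds of selection, may contain no sugar-binding clone even though the library holds one. Rare binders gain only modestly per round, possibly through weak binding and slow growth, and can need twice the customary number of rounds to surface.

I also read about mutant mice with deficient uterine glands and a weak progesterone response. The implantation signal LIF fails on the usual day but works a day later, once the uterus is ready. Both schedules suit quicker cases and make a delay look like an impossibility.

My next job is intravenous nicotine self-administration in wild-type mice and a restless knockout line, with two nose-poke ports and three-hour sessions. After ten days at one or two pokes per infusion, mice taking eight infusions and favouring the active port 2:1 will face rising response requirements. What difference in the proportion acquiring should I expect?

I too have a cutoff that cannot separate "not yet" from "never". Day ten is my third round, and the knockout may be my lagging uterus. Rats can take plenty of nicotine without choosing the correct lever, probably because indiscriminate pressing pays well enough, and then discriminate as the cost rises. If mice do likewise, I should expect an inflated knockout deficit. That is only a suspicion, and my test must include the rising cost as well as extra days.

I'll run saline mice of each genotype alongside, and replace eight infusions with the upper 95% confidence limit of their mean. Mice above it that fail only port preference will enter escalation too, counting as late acquirers if they reach 2:1 within a window fixed beforehand. I'll report proportions with and without them, which should show how much of any gap is delay.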